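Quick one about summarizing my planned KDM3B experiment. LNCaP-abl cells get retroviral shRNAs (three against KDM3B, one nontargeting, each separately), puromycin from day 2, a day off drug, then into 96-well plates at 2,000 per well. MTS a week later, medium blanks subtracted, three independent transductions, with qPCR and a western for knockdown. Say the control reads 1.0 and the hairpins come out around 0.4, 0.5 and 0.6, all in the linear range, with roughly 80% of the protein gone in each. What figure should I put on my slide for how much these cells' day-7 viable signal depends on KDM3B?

Let's follow the cells from infection to absorbance. Puromycin removes the uninfected ones, and the day off drug lets the survivors recover. We then count out 2,000 per well, which removes differences in viral titre but also leaves behind any cells already lost to knockdown. Our number therefore describes the week after replating. During that week, cells divide, arrest or die, and the living ones turn MTS into soluble formazan. Nothing is washed away, the blanks remove background, and we are in the linear range. Less formazan could mean fewer cells or less metabolism per cell, but "viable signal" covers both.

Could the hairpins be hitting something else? The nontargeting control covers infection and much of the general burden of expressing a hairpin, though not sequence-specific effects. For those to explain the result, three different sequences would each need to cause a similar amount of unrelated harm, which is much less likely than an effect through their shared target. The spread from 0.4 to 0.6 at equal knockdown leaves room for a modest hairpin-specific contribution, so we show the range. Rescue with resistant KDM3B would strengthen the attribution.

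We also leave about 20% of the protein behind. Complete loss might do more, but we can't scale up to it, because growth needn't be proportional to protein level.

So we put about 50% on the slide: "Roughly 80% KDM3B knockdown reduced day-7 MTS signal by about 50% relative to nontargeting control (40–60% across three shRNAs, three independent transductions)."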